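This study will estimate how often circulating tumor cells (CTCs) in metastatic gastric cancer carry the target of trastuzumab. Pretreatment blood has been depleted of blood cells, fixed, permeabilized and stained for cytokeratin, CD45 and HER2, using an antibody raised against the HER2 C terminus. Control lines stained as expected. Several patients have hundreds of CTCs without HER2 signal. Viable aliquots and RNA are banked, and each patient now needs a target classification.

The staining antibody binds inside the cell, whereas trastuzumab binds outside it. A negative result therefore leaves the drug's binding site untested. With another target, DLL3, altered tail splicing can apparently leave plentiful CTCs unstained in a tumor that responds to tarlatamab. That evidence is thin and does not establish the same behavior for HER2, so we will check directly. Control lines cannot reveal a patient's splicing, and additional counting would only repeat the same measurement.

1. We will set background with healthy donor blood and divide HER2-positive CTCs by all CTCs. Cells positive only for HER2 will be included if they lack leukocyte markers.

2. Negative samples will initially be recorded as "HER2 cytoplasmic epitope not detected; trastuzumab binding undetermined."

3. The decisive test will be to stain a banked aliquot without permeabilization, using an extracellular antibody matched to trastuzumab's binding site. We will validate this antibody and its cutoff under our preparation conditions.

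4. We will amplify and sequence the tail-encoding region from each negative sample's RNA, alongside a control that stains positive. Transcript abundance will also be measured, but it cannot distinguish isoforms.

5. Surface staining together with altered tail splicing will be classified as a probable false negative. Two negative stains with little transcript will be classified as low expression in the sampled cells. Other combinations will remain unresolved.

The final estimate will list unresolved patients separately, since merging them with the low group could understate how many carry the target. This classification is not clinically validated and will not be used to withhold treatment. Even concordant negatives leave open faint expression and expression at unsampled sites.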